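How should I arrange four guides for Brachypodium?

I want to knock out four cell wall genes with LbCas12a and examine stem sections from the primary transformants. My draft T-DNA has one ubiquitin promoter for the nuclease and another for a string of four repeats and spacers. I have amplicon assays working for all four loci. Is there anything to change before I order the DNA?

Keep both promoters, but give every crRNA its own hammerhead ribozyme upstream and HDV ribozyme downstream. Join the four units in tandem by Golden Gate assembly.

Your draft relies on Cas12a cutting up its own array. It can do that, yet in stable rice transformants a compact array may leave only a minority of plants biallelic at all four targets, even with a strong dedicated promoter and ribozymes at both ends. Near-complete knockout comes from combining individual ribozymes with a separate Pol II guide cassette. Moving those same units onto the nuclease transcript loses much of the benefit.

This advice rests on few guide sets in rice callus grown at 32 °C, and results from other labs are mixed, so check it in Brachypodium. Put identical spacers in both layouts and regenerate at least 30 independent lines of each. Call every locus wild type, monoallelic, biallelic or chimeric from your amplicon reads, then keep the layout with the larger fraction of plants biallelic at all four.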